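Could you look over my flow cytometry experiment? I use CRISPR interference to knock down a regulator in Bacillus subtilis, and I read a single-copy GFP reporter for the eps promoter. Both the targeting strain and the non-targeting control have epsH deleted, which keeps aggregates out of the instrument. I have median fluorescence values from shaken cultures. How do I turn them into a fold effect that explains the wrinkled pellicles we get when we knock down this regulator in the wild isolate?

Take that number from a new pair with epsH intact. Blocking polysaccharide synthesis can create an apparent regulator effect even when both strains share the block, and measuring single cells cannot remove a genetic interaction. Grow all four strains under your pellicle conditions, disperse whole cultures by gentle sonication, confirm good single-cell recovery, and subtract autofluorescence. Report knockdown divided by control from the intact pair, with a confidence interval. Use the epsH pair only to test the knockdown-by-background interaction on log fluorescence. Evidence for this distortion is limited, so the ratios may agree.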